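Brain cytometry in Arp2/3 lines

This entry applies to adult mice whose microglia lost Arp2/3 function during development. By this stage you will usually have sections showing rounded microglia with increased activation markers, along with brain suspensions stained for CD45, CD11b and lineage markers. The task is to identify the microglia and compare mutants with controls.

Keep CD11b-dim cells in your analysis, because these microglia can lose much of that marker.

1. Gate live CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G, so that selection does not depend on CD11b.
2. Examine the CD45-low band first, because reactive histology need not mean higher CD45.
3. View all CD11b intensities against a fluorescence-minus-one control, because high and low populations may coexist.
4. If they do, report low/(low + high) per mouse, because a median hides the division.
5. Check CD11b in parenchymal PU.1-positive cells in sections, because evidence for this pattern remains sparse.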